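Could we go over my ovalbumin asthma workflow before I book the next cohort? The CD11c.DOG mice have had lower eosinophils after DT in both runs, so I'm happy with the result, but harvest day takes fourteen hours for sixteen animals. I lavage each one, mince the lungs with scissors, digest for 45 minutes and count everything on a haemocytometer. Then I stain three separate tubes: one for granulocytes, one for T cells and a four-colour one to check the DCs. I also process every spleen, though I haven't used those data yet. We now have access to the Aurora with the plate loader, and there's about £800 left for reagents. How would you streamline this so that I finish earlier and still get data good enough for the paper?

I would drop the routine spleens, replace manual counting with beads and run one panel from a plate. With a helper, eight or nine hours is a reasonable target.

1. Keep spleens only from two or three mice per group if you want evidence of systemic depletion. Lung depletion is what the paper needs.

2. Combine your antibodies into one panel for lavage and lung: viability dye, CD45, Siglec-F, Ly6G, CD11b, CD11c, MHCII, CD3, CD4, CD19, CD64, CD26, Mgl2 (CD301b) and XCR1 or CD103. Four colours cannot reliably separate conventional DCs from macrophages and monocyte-derived cells, so this also strengthens your depletion data. With repeated DT in inflamed lung, CD64+ inflammatory DCs can rise enough to keep total and CD11b+ DC counts from falling, so count them separately and judge depletion on cDC1s and Mgl2+ cDC2s. Report alveolar macrophages too, as DT removes them.

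3. Allow roughly £200 for counting beads and £450 for missing antibodies, prioritising CD64 and CD26, then the DC subset markers, and keep the rest for fluorochrome clashes. Small vials go a long way once titrated.

4. Label tubes and prepare the cocktail the day before, adding Brilliant dyes on the day with their staining buffer. Record reference controls beforehand, and include unstained inflamed lung and lavage for autofluorescence extraction.

5. Harvest in four batches of four, with treatments mixed across batches. Keep your lavage method and 45-minute digest for comparability, and dissect the next batch while one digests. Mincing directly in the tube saves time, as does a gentleMACS if you can borrow one.

6. Hold finished suspensions on ice, then stain a fixed fraction of each together in a 96-well plate with a multichannel pipette. Record that fraction so you can calculate totals.

7. Fix in 2% formaldehyde for 20 minutes, wash and acquire next morning, using identically fixed reference controls. Filter, add beads just before acquisition and enable plate mixing.

Pilot this on two or three challenged mice, splitting samples between the old and new methods. If eosinophil percentages agree and counts track each other, book the cohort. Bead and haemocytometer totals often differ, so include experiment as a blocking factor when analysing all three runs.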